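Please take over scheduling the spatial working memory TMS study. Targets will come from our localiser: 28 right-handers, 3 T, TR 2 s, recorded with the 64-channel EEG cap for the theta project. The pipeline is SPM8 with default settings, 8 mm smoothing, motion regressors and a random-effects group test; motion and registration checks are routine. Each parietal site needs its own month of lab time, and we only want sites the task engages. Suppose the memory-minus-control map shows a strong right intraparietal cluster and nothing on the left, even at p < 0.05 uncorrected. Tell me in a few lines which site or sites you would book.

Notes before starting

A month rides on the left site, so I need to know what an empty left hemisphere means. Spatial working memory does lean right, and 28 people is a reasonable sample. Still, I would expect some left intraparietal response, and nothing at all at p < 0.05 uncorrected is surprisingly clean.

Could anatomical variation have blurred it away? With 8 mm smoothing and registration checked, that should weaken a cluster rather than erase it, and the right side survived the same treatment. Could right-hand button presses in the control condition have cancelled it? Matched responses would subtract the motor component and leave any memory effect standing, which is what the contrast is for.

The cap bothers me more. Electrodes and bundled leads can reduce signal in the cortex beneath them, and the wiring need not be symmetrical. Modest signal loss would normally cost only a little sensitivity. But SPM8 by default drops voxels whose intensity falls below 80 per cent of the global mean, and the group analysis keeps only voxels present in everyone. One participant with a dim patch over left parietal cortex could remove that region for all 28. It would then be blank at every threshold because it was never tested, and motion and registration checks could pass regardless. I don't know that this happened, but it fits the result, and overlaying the group mask.img on the anatomy takes minutes.

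My reply will be to book the right intraparietal site now, which I am confident about, and leave the left undecided until I have looked at that mask. If it covers the left sulcus, I will accept the null for scheduling and book the right only. If there is a hole, I will rerun the first-level and group models with a lower masking threshold and an explicit brain mask, and give the left its month only if a task effect appears. Right only is the booking I can justify today.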